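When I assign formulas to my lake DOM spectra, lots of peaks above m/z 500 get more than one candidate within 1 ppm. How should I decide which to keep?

Keep the candidate that continues a homologous series from lower masses, where assignments are unique. The smallest mass error alone is a poor guide, because the number of possible formulas climbs quickly above m/z 500.

First tighten the window. Recalibrate internally on known CHO series spanning your whole mass range, then set the tolerance from the residuals, often 0.2 to 0.5 ppm on a good FT-ICR spectrum. Remove carbon-13 isotopologues before assigning, since they can masquerade as heteroatom formulas.

Next, restrict the chemistry. For lake DOM, I'd start with up to four nitrogens, one sulfur and no phosphorus unless you expect it. Require H/C of 0.3 to 2.2, O/C up to about 1, and a nonnegative whole-number DBE for the neutral molecule, with DBE minus O between about -10 and 10.

Then extend the CH2, H2 and O series upward, as MFAssignR can do automatically. For strong peaks, check that the carbon-13 ratio fits and look for sulfur-34 at 1.9958 Da higher. A missing isotope peak means little near the noise.

If candidates still tie, take the one with the fewest nitrogen, sulfur and phosphorus atoms and flag it, or leave it unassigned if heteroatoms are your focus. Finally, plot error against m/z by compound class, because wrong assignments often form a separate band.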